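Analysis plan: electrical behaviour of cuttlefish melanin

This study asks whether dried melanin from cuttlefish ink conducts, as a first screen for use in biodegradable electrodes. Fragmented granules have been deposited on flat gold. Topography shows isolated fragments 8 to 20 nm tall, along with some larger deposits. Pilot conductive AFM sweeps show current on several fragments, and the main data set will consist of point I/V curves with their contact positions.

Each curve records all current between tip and gold, whether it passes through melanin or leaks by another route. Leakage can resemble conduction up to around 20 nm, so exceeding tunnelling range will not be our criterion. Because findings vary among laboratories, with far lower limits on some setups, we will establish our own threshold.

Vaterite and gold particles spanning the melanin heights will serve as references. All specimens will share substrate, tip type and settings, and will be vacuum-dried overnight and measured dry. About 100 bare-substrate sweeps will define the conductance ceiling.

For every curve, we will plot G = dI/dV near zero bias against h = z(tip in contact) − z(substrate). The threshold is the height beyond which vaterite reads as noise while gold remains high. Only melanin points exceeding it will be classified. Current at lower heights will be reported as indistinguishable from leakage.

If no fragments qualify, we will measure thicker, continuous deposits, excluding loose aggregates because their poor contacts suppress current. Positive results there will count as qualitative, indirect support for conduction in fragments.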